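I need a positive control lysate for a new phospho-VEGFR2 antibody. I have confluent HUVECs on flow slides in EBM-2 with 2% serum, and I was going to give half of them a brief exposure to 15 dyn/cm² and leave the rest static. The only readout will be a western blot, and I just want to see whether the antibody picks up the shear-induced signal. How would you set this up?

Most people would simply blot sheared and static lysates side by side, and that is right here. EBM-2 becomes a problem when you ask whether alignment and elongation require VEGFR2, because it can mask a dependence seen in M199. You are measuring only phosphorylation, which shear still triggers in EBM-2, so keep your medium.

Collect a few early time points, lyse cold with phosphatase inhibitors, and divide the phospho signal by total VEGFR2. Compare that ratio with the static samples. An increase indicates activation, without showing that alignment needs the receptor.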